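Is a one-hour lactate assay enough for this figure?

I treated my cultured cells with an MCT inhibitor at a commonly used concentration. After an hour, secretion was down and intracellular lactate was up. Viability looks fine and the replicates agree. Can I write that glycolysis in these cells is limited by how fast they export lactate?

Best answer: That claim could mistake a temporary lag for a lasting limit. Efflux follows J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out), so when permeability P falls, rising internal lactate can bring J back. You could also be seeing acidification, since losing just 0.1 unit of intracellular pH (pHi) can remove around a fifth of glycolytic flux.

Extend sampling to about 16 hours in well-buffered medium, monitor pHi ratiometrically, and use the late slopes.

To get P, equilibrate dye-loaded cells in 30 mM lactate for five minutes, then wash it away rapidly without removing the inhibitor. Efflux is the initial rate of pHi rise times intrinsic buffering capacity, which you measure by stepwise ammonium removal. Divide that by [H⁺]in × 30 mM × 10^(pHi − loading pH).

Your claim is supported if sustained flux and P decline proportionally with pHi unchanged. Recovered flux despite low P means compensation.

Experience differs among labs, so check rather than assume recovery. Pancreatic lines can rebound, breast and osteosarcoma lines can stay suppressed, and lactate itself inhibits mouse T-cell glycolysis.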